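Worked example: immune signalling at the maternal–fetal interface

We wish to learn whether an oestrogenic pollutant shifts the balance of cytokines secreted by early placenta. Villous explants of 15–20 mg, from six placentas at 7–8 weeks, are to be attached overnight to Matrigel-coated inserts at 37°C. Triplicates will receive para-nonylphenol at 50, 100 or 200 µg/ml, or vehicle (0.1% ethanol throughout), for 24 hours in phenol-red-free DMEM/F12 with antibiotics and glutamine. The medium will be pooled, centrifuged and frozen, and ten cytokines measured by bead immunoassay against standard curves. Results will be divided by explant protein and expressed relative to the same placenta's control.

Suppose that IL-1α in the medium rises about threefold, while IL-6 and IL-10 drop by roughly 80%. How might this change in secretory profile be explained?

It helps to convert the doses first. Nonylphenol has a molecular mass of about 220, so 50, 100 and 200 µg/ml are roughly 230, 450 and 900 µM. Its oestrogenic effects appear at around micromolar levels or below, while cultured cells commonly die at tens of micromolar. Your lowest dose is also about ten times its water solubility, and there is no serum to bind it.

Could the tissue soak up enough to protect itself? A 20 mg explant contains very roughly 0.2 mg of membrane lipid, and an assumed 1 ml of medium supplies 0.05 to 0.2 mg of this lipophilic, membrane-disrupting compound. Even allowing for losses to plastic and Matrigel, that approaches the mass of the membranes themselves. The exposed syncytiotrophoblast would probably be injured within hours, early in your collection period.

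The cytokine pattern fits that. IL-1α is held preformed inside cells and escapes when membranes fail, whereas IL-6 and IL-10 depend on continuing synthesis and secretion. If production stopped four or five hours into the 24, those two would fall by about 80%, while leakage raised IL-1α. In healthy tissue, more IL-1 would tend to increase IL-6. Dividing by explant protein will not correct this, because dead tissue still contains protein, and the ethanol control tests only the solvent.

The likeliest explanation is therefore cytotoxicity, with dying explants leaking IL-1α and ceasing to make the other cytokines. It should not be read as an oestrogenic shift in immune balance. Check LDH release in fresh medium against a fully lysed control, along with tissue ATP, hCG output and histology. Then repeat at roughly 1 nM to 10 µM, interpreting only doses that preserve viability, with oestradiol and an oestrogen receptor antagonist to test the mechanism.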